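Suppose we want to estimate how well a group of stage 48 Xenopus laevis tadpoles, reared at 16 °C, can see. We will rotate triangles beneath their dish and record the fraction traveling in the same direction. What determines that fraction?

An animal must swim before it can have a direction. Hence F = s × p, where F is the recorded fraction, s the fraction swimming, and p the fraction of swimmers following. If s is one half, even perfect followers yield only one half.

Hands-on experience, short of controlled proof, is that well-fed tadpoles often swim too little here, so F understates their vision. A 24-hour fast gives workable swimming. It doesn't suit color-avoidance training, where hungry animals fail to learn. Therefore feed before and during training, but fast every group for 24 hours before measuring F.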